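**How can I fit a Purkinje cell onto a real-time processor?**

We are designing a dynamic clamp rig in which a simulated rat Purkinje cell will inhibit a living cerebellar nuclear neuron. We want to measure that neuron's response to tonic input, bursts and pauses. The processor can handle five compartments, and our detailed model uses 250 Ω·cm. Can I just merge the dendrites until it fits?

Merging that far shortens the dendrites and costs you the tonic phase. Plain collapse takes around 40 compartments to keep it, even with extra load. Spend your five on the soma, one long, thin, active coupler, and three dendritic cylinders, in that order.

Size the cylinders from their branches, using √(Σrᵢ²) for radius and Σ(lᵢrᵢ)/Σrᵢ for length. Begin with a coupler 400 µm long and 3 µm wide, carrying the dendrites' active and passive properties. Use spiny capacitance in the outer two cylinders and smooth capacitance in the other cylinder and the coupler.

Divide the old dendritic area by the new, counting the coupler, to get C. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it, recomputing whenever dimensions change.

Tune offline against all three phases. Go longer for absent tonic firing, and explore longer and shorter for absent bursts. Then refit potassium accumulation to the detailed model's tonic duration, trying its coefficient over C first.

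Agreement is qualitative and the geometry isn't anatomical, so compare responses to pump block and any synaptic inputs the model will receive. Then load that five-compartment version onto your rig.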